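A smooth calibration curve is easily mistaken for a correct one. To calibrate a voltage-sensitive dye, physiologists raise potassium around cells and calculate the voltages from assumed ion permeabilities. If sodium and chloride permeabilities are set too high, the calculated range shrinks, and the dye seems more sensitive than it is.

Brain imagers face a related difficulty when they relate activity to the worth of a choice. Confidence tracks both, and a model that allows it no effect can exaggerate the response to worth. In each case an untested input is wrong, and a fitted output shifts to cover for it.

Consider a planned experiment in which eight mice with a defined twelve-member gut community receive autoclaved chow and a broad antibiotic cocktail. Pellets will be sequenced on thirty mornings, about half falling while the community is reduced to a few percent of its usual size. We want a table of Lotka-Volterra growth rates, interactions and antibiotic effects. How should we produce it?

Fitting log-ratios of the sequenced proportions would bring in an untested input of its own, a total that never changes. Like the permeabilities or the absent confidence term, it would leave other numbers to cover the error.

The equations point to interactions, since load multiplies nothing else. Experience, though still scant, points elsewhere. Antibiotic effects agree best between log-ratio and absolute fits, interactions agree fairly well, and growth rates may not agree at all. They probably absorb the error as intercepts, but that explanation is untested. Our table could misidentify the fastest growers.

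Measure total load per gram, divide by the overall mean, and multiply proportions by this scaled load. Fit both models with ridge regression, tuning separate penalties for each parameter class on held-out mice. Subtract the reference taxon's parameters from the absolute fit and correlate class by class. If scaled load has a variance near 1 or above, as expected here, leave the log-ratio growth rates out of the table.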